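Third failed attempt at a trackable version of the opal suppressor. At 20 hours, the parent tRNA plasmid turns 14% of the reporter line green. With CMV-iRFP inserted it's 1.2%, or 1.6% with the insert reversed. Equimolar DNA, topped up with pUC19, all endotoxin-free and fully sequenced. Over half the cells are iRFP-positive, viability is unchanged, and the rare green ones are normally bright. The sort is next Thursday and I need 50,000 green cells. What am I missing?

Most likely the CMV cassette inhibits the tRNA gene on the same plasmid. A strong Pol II cassette in either orientation can sharply cut the fraction of cells with suppressor activity, while the marker and the few green cells look normal. The mechanism is uncertain. For Thursday, I'd stop cloning and cotransfect the working parent with a separate iRFP plasmid at about 9:1. If you only need green cells, the parent alone will do.

Run one 20-hour pilot now to check that cotransfection preserves suppression, comparing parent alone, the 9:1 mix, the combined plasmid, and parent plus equimolar CMV-iRFP. Keep tRNA copies and total DNA constant, and score green as a percentage of all live cells. That separates three possibilities:

1. If only the combined plasmid fails, as I expect, the problem is local to that construct. Use two plasmids now. Later, test a weaker promoter such as PGK, since extra spacing alone may not help, and check that the insertion hasn't displaced the tRNA's original flanks. A same-size version with CMV inactivated would separate promoter activity from plasmid size.
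2. If separate iRFP also reduces green cells in proportion to dose, suspect competition for expression resources. Drop the marker to 5% or omit it.
3. If the combined plasmid catches up in a duplicate well at 48 hours, tRNA is accumulating slowly, and a later harvest will help. Don't count on it, as the gap may widen instead. Your rare bright cells may simply have received the most plasmid, so check whether they are the highest for iRFP in your existing files.

At 14% green and 50% recovery, 50,000 collected cells requires about 720,000 live cells through the sorter, so adjust that to your pilot's percentage. I'd bring 3 million or more, roughly two 10 cm dishes, scaling the transfection by area. Check now that you have enough parent prep, and transfect on Wednesday, or Tuesday if 48 hours looks better. Bring untransfected and single-colour controls, and collect into serum-containing medium.

If the marker must be on the same plasmid, scaling up is still feasible. At 1.6%, you need about 6.3 million cells, so bring 12 million, around an hour's sorting. Those cells may be an unrepresentative, high-copy subset.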